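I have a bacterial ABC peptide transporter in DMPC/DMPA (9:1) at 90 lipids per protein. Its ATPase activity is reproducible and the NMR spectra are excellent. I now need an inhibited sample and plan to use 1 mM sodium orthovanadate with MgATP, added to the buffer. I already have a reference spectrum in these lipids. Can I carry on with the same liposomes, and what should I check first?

Run an ATPase assay on an aliquot of your existing liposomes with and without vanadate, and go ahead if it is strongly inhibited.

Lipid choice can hide inhibition when a hydrophobic compound must pass through the bilayer to its pocket. In that case, a modest excess may do little in DMPC/DMPA, and a parallel titration in native-like lipids is worthwhile. Your inhibitor, however, is vanadate, a water-soluble phosphate mimic. It reaches the nucleotide-binding domains straight from the buffer and is trapped there with MgADP after hydrolysis. It has no need to penetrate the acyl chains, so it gives you no reason to change mixtures.

Prepare the stock as usual by adjusting it to pH 10 and boiling until it is colourless. Incubate the proteoliposomes with MgATP and 1 mM vanadate at a temperature where the transporter turns over, and compare the rate with an identically handled vanadate-free sample. If substantial activity remains, run an ordinary concentration series. Then use the verified conditions for the rotor. Your reference spectrum remains suitable provided the buffer and temperature match.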